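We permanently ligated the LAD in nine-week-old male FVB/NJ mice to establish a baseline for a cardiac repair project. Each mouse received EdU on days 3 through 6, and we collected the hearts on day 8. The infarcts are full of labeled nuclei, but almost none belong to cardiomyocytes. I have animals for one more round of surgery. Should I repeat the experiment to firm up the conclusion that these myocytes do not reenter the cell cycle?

Move your injections to days 12–15, giving 200 µg EdU intraperitoneally each day, and collect on day 17. Cardiomyocyte DNA synthesis in this model peaks around then, well after the interstitial burst you saw. Each dose is available only briefly, so repeating your schedule would again catch about a tenth of the peak or less.

Cut five sections 500 µm apart, beginning at the ligature. Mark cardiomyocyte nuclei with a Tnnt2 intronic RNAscope probe before developing the EdU, because cytoplasmic stains let neighboring nuclei pass as myocytes. Report the percentage of probe-positive nuclei carrying EdU in each zone, for each mouse.

Even with good timing, expect only about 0.5% in the border zone and 2% among survivors inside the infarct. You will need roughly 5,500 and 1,300 nuclei, respectively, for 20% counting error. Remote myocardium should be nearly blank, and a positive nucleus does not prove division.

The evidence for the exact days is thin, so add an earlier and a later window if you can spare the mice.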